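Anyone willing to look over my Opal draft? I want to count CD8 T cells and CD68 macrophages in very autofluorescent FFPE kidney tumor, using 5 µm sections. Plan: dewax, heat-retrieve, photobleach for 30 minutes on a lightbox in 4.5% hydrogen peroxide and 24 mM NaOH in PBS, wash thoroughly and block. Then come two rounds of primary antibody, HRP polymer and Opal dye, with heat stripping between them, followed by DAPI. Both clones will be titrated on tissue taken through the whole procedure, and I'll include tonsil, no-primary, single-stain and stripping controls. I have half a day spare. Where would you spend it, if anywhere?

The step to look at is the bleach, since alkaline peroxide under light is familiar from cyclic immunofluorescence, where one of its jobs is to destroy fluorophores. It works there because fixed tissue tolerates it and nothing you still need to image is present during treatment. Both hold for your protocol. You have ordinary FFPE sections, and you bleach once, before any antibody or Opal dye goes on.

What Opal adds is an enzyme. Leftover peroxide could damage HRP, but a thorough wash, a block and a primary incubation separate the bleach from the polymer. Endogenous peroxidase could also deposit tyramide where you don't want it, particularly in a bloody kidney tumor. However, half an hour in 4.5% peroxide exceeds the usual quench in both strength and duration, and your no-primary control would reveal surviving activity. A separate quenching step would add little.

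Opal also adds another round of heating, so the epitopes and the section have more to survive. Oxidation might weaken CD8 or CD68 staining, but you are titrating both clones on tissue that has been through everything, with tonsil to show what a good positive looks like. Alkali followed by heat can lift sections, which is a real risk, though it would be obvious on those same titration slides before you committed the study material.

For counting, the most misleading failures would be first-round antibody surviving into the second round, or residual autofluorescence passing for cells. The stripping control addresses the former, and the single stains distinguish it from spectral bleed-through. As for the latter, bleaching may leave some pigment in tubules and macrophages, but it only needs to bring background comfortably below two abundant, tyramide-amplified markers. Your no-primary tumor sections will show that margin directly.

The conditions that make the bleach useful carry over, and the remaining uncertainties are covered by work you have already planned. I wouldn't spend the half day on anything extra. Start the titrations with the draft as written.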